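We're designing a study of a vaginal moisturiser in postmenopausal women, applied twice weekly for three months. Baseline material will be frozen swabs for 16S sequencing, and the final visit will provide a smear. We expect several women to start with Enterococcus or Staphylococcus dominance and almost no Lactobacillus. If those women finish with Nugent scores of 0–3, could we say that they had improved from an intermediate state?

Your change would have one measured end and one inferred end, with the inference made for organisms the scale doesn't cater for. Whenever before and after come from different methods, any offset between the methods can pass for an effect of treatment. You would presumably assign 4–6 at baseline because lactobacilli are missing and cocci earn nothing. If those women would really have scored low all along, a moisturiser that did nothing would appear to improve them by a whole category.

There is good reason to suspect this. In nonpregnant US women of reproductive age, communities dominated by Enterococcus or Staphylococcus most often score 0–3. The mechanism hasn't been established, and the pattern needs verifying after menopause, but you cannot assume that few Lactobacillus reads mean a raised score.

As designed, the study could not support that claim. Collect a smear and a sequencing swab at both visits, and have the slides scored blind to visit and profile. Tabulate the baseline scores by fixed reference subtype, with Enterococcus and Staphylococcus listed separately, to learn what each scores in your population. Report a fall only where the same woman's observed score falls, and judge any return of Lactobacillus dominance from her sequencing.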